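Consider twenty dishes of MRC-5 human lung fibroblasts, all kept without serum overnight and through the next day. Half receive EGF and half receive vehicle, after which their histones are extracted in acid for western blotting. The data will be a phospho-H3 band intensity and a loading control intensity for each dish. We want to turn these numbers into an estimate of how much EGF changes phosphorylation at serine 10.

Begin with what produces a band. Let P be the amount of H3 carrying S10ph alone, and D the amount carrying both S10ph and dimethylated lysine 9. Ignoring other forms, a conventional antibody gives

C = a(P + fD),

where a is its response factor and f is its tolerance of K9me2. For many antibodies f is near zero, so C ≈ aP.

In starved fibroblasts, expect D to be a few times P and to carry the detectable EGF response. Thus P + D rises while C stays flat. Positive controls and phosphatase tests still pass, because neither tests f.

Nor can we measure D through loss of K9me2, a pool hundreds of times larger. We need a direct signal, M = bD, from an H3K9me2S10ph antibody with response factor b. The procedure follows.

1. Establish specificity. Test both antibodies against 0.5 and 1 µg nitrocellulose spots of unmodified, K9me2, S10ph and K9me2S10ph peptides, adding phosphorylated K9me3 and acetylated versions if available. M must come only from the dual peptide.
2. Starve for about 24 hours and verify matching cell cycle profiles, since mitosis also raises D.
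3. Stimulate with 750 pM EGF for 30 minutes, choosing replicate numbers from pilot variability.
4. Measure M, C and total H3 on parallel BSA-blocked blots, each within its own linear range.
5. Calculate R = M / total H3, then fold change = R / mean vehicle R. Repeat for C. The unknown factors a and b cancel only within each antibody's ratio, so report the marks separately.
6. Check the pathway. MSK2 knockdown or two hours of pretreatment with 5 µM SB747651A should prevent the rise, while MSK1 knockdown should not.

The premise that only D rises has narrow support, and laboratories disagree. Test it with your two fold changes, using mass spectrometry if doubt remains.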